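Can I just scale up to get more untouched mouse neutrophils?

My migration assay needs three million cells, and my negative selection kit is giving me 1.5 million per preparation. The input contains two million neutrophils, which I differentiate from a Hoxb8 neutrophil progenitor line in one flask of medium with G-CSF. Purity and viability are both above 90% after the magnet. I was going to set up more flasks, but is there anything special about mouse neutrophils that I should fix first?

Yes, you can simply scale up. There is a particular problem with mouse neutrophils taken from blood, where platelets cling to them and reduce recovery, probably by dragging them into the discarded fraction. In that setting, people can treat the donor with a platelet-depleting antibody ahead of the bleed. Your cells grow from a neutrophil progenitor line in a flask, so they have never met circulating platelets and that explanation does not apply.

Your counts also look reasonable. Getting 1.5 million back from two million is 75% recovery, and some loss during washes and transfers is normal.

Divide the number needed by the purified yield per flask. Three million divided by 1.5 million is two flasks with nothing to spare, so I would seed three. Keep the seeding density and differentiation time the same, and scale the antibody cocktail and beads according to the kit instructions. Split the sample if it exceeds the magnet's volume limit. Count before and after the first larger run, and confirm that purity and viability have held up.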